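On an overloaded gel, dairy lactoferrin can show fragments alongside the intact milk protein. Such powders can inhibit yeasts far better than pure material does, probably because of those fragments. Activity attributed to a product's main ingredient may thus belong to something that processing left with it.

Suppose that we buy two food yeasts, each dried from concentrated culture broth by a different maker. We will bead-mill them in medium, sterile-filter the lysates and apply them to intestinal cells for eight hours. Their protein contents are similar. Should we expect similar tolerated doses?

These products also bring their processing with them, and matching one specification leaves the rest free to vary. Yeast corresponds to the intact protein, and dried broth to the fragments. Broth could make either yeast look unduly toxic, so the doses may differ. Unlike dissolved fragments, it can be separated by pelleting whole cells.

With dried microalgae, washing before disruption can remove much of the toxicity, possibly by removing medium salts. For yeast this is only a suspicion, so check:

1. Wash half of each powder twice in isotonic medium at 10% w/v, saving the washes.
2. Mill both halves in equal volumes at 4°C.
3. Titrate lysates and washes from 1% to 0.0001% powder equivalent.
4. Adopt washing if the washes are toxic and the lysate becomes milder without losing much protein.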